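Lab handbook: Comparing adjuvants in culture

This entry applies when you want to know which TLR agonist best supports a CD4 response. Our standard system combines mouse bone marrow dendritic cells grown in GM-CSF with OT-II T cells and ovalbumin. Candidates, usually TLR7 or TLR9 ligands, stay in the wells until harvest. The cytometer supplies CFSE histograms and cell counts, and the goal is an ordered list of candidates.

1. Seed 1×10^5 dendritic cells and 5×10^5 labelled T cells per well in 48-well plates. Test vehicle and each agonist with and without 25 μg/ml ovalbumin. Antigen-free wells matter because TLR7 stimulation can kill T cells without antigen.

2. **From setup, divide every condition among solvent, 40 μM L-NMMA, 10 μM indomethacin, and both drugs.** The agonists induce nitric oxide and prostaglandin E2 (PGE2), which can drive division below antigen alone. Inhibiting nitric oxide synthase barely helps, and inhibiting cyclooxygenase helps modestly. Substantial rescue takes both.

3. Add a drug-free series with 0.1 μM cognate peptide, since this stronger stimulus can separate agonists that all abolish the protein response.

4. Collect supernatant on days three to four for Griess nitrite and for PGE2 and IFN-γ ELISAs. If rescue is partial, residual nitrite and PGE2 show which drug needs titrating.

5. Record CFSE dilution, live counts and the dead CD4 fraction on day four, to distinguish arrest from killing.

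6. Divide each response by antigen alone in the matching arm, because the drugs also lift the baseline.

7. **Report stimulation from the double block and suppression from the solvent arm, with mediators and death.** The leader after rescue may be the poorer adjuvant. Milder suppression and lower mediators may be better guides, although this rests on a narrow correlation.

8. Check with 5×10^3 T cells and 1×10^5 dendritic cells over two weeks, refreshing the medium, because drug effects depend on duration and precursor number. Add congenic reference cells at harvest. The count is (target events ÷ reference events) × reference cells added.

9. Confirm the order in immunised mice around day eleven, as day four can hide differences. Do not expect systemic inhibitors to improve expansion. Validate separately for human cells, other dendritic cells or washout designs.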